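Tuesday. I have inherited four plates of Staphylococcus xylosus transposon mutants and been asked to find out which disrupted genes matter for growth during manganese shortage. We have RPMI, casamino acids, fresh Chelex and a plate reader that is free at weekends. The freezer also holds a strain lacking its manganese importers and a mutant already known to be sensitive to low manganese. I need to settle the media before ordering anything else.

I should leave out iron and zinc along with manganese, from the preculture onward. Dropping a single metal would be tidier, but 1 µM iron can be enough to make a sensitive mutant look healthy, and I would never revisit it. Perhaps iron stands in for manganese in some enzymes. That is unproven, and the masking is known from a single gene in another species, so my controls must tell me whether it happens here.

I will Chelex-treat RPMI with 1% casamino acids and put back 1 mM MgCl₂ and 100 µM CaCl₂, nothing more. My full panel will be this base, three single additions of manganese, iron or zinc at 1 µM, and all three together.

The pilot needs our sensitive mutant beside wild type, because wild type cannot show me a defect vanishing. If wild type scarcely grows, I will titrate in the least supplement that makes it measurable and make sure the mutant still lags.

Next come overnights in base, diluted 1:100. With reader time tight, I can run the library in base with and without manganese and save the full panel for hits.

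My score for each condition is R = mutant OD / wild-type OD, with blanks subtracted and readings taken ahead of the plateau. I want R under one in base and nearer one with manganese. Anything iron also rescues stays on my list.

Can I then call these manganese genes? Not yet, since I withheld three metals. I will move each mutation into the importer-deficient strain and compare against that parent. A worse defect would support specificity, and this background may bring out weak hits too.

Afterward I will measure cellular manganese and a starvation reporter. Unchanged content with a louder reporter would point toward greater demand. Finally, I will vary the carbon source and add oxidative stress, since a defect could disappear or flip under different conditions.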